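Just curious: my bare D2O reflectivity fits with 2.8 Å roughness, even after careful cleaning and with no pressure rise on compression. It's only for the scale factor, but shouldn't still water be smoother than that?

No, 2.8 Å is just what clean water should give. Even perfectly still water is covered in thermally excited capillary waves, and the reflectivity averages over them. Their amplitude is set by the balance between thermal energy and surface tension, so no amount of cleaning or vibration isolation will remove them.

The natural length scale is the square root of kT divided by the surface tension, which is about 2.4 Å at room temperature. A factor that depends logarithmically on the range of wavelengths your instrument averages over brings that to around 3 Å. Fits between roughly 2.5 and 3.3 Å are unremarkable, particularly with neutrons, where background limits the Q range and the fitted roughness trades off against the background level.

For your calibration, I would do the following:

- Keep the roughness at 2.8 Å, since forcing it to zero can bias the scale factor or background.
- Let the total reflection plateau set the scale if your data reach below the critical edge, near 0.018 Å⁻¹, because roughness has essentially no effect there.
- Allow the D2O scattering length density to fall slightly below 6.36 × 10⁻⁶ Å⁻² if the edge requires it, as an open trough picks up H2O.

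When you add surfactant, expect the roughness to rise roughly as the inverse square root of surface tension, reaching about 4 Å at 35 mN/m.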